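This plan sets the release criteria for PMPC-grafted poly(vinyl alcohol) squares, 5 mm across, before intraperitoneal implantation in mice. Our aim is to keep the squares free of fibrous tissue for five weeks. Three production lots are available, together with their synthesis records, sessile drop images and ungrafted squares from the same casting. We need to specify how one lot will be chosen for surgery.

Most people would first pick the lot with the flattest drop. However, complete wetting can signal a micrometre brush that provokes more fibrosis than bare gel, probably through roughness. We will choose a lot made with sacrificial initiator, for which conversion multiplied by the monomer-to-free-initiator ratio is about ten. It must show surface phosphorus and be no rougher than ungrafted squares under matched profilometry settings. A nearly unchanged contact angle is expected. Because this criterion rests on narrow evidence, capsules will be scored against ungrafted controls.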